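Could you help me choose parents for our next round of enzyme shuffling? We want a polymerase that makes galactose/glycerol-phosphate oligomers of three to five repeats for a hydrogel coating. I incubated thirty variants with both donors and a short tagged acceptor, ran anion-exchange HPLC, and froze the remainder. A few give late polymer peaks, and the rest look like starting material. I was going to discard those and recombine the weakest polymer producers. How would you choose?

Your best parents may be among the discards. Galactose advances elution and glycerol-phosphate delays it, so your target oligomers can sit under the acceptor peak.

Before choosing, mix the leftovers with equal volumes of 2 M sucrose and run 25% polyacrylamide gels. Include unreacted acceptor, no-acceptor and single-donor controls, plus known short products to verify separation and locate your target sizes. Image the tag, then stain with Alcian blue and silver. Pick variants whose acceptor-dependent products stay near those sizes over a time course. Keep HPLC for single transfers and longer polymer.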